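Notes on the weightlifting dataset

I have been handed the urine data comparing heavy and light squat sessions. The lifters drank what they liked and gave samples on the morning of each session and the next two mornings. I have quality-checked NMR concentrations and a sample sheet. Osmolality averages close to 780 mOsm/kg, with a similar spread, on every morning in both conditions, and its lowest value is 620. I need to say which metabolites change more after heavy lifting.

My default is to divide by osmolality, but free drinking after exercise makes me stop and think. That division misleads when one time or condition has much more dilute urine. Weak peaks then sink into noise, and anything that stays flat is multiplied by the earlier osmolality over the later one, which passes for a response.

Could that be happening here? The sheet says it isn't. Every morning in both conditions sits near 780, so the factor is about one. Even the lowest sample is fairly concentrated, so I have no batch of watery specimens in which detection would collapse. Whatever the lifters drank, it left no group difference by sampling time. I see no reason to add a special dilution screen or cut metabolites that passed quality control.

I will go ahead normally, dividing µmol/L by mOsm/kg for approximate µmol/mOsm and taking logs. The model will have condition, morning and their interaction, plus a random intercept for each lifter. I will control the false discovery rate across metabolites and report fold changes with confidence intervals.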